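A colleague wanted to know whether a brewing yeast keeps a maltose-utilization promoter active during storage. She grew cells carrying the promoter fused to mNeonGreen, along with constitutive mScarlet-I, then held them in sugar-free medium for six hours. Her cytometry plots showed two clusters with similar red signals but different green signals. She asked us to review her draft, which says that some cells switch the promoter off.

Dividing green by red is customary, but here it can create two populations from identical promoter activity. Sugar withdrawal strongly acidifies some yeast cells, dimming mNeonGreen while sparing mScarlet-I, despite their similar commonly quoted pKa values. She should drive mScarlet-I from the promoter, confirm maltose induction, and divide red height by forward-scatter height in single, unbudded cells. Her strain's behavior is uncertain, so she should store constitutive controls identically. A split in constitutive green would undermine her claim, while constitutive red should track scatter and give one peak after division.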